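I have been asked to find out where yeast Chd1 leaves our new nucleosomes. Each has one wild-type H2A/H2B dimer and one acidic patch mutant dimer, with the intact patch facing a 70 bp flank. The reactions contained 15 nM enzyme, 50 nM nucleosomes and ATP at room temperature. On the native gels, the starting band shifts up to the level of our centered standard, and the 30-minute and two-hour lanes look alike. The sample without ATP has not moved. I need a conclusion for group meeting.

The natural thing is to quantify the upper band and call the product centered. Before I do, is there any reason to think that band is temporary?

It could be with an ISWI remodeler such as ACF. ISWI drives an asymmetric nucleosome toward its intact patch, so in this orientation the octamer would cross the middle and continue toward the far end. With less enzyme than nucleosome, that second stage can take overnight to days. I would then need samples out to about 90 hours and a parallel reaction with excess enzyme.

These tubes contain Chd1, though, which centers nucleosomes even when one patch is defective. Using less of it slows the approach to the middle, but gives me no reason to expect a later departure. The ordinary reading holds, and I do not need a four-day incubation.

I will measure the centered, end-positioned and free DNA bands as fractions of each lane, plot them against time, and show the no-ATP control alongside. My slide will say that Chd1 centers these nucleosomes.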